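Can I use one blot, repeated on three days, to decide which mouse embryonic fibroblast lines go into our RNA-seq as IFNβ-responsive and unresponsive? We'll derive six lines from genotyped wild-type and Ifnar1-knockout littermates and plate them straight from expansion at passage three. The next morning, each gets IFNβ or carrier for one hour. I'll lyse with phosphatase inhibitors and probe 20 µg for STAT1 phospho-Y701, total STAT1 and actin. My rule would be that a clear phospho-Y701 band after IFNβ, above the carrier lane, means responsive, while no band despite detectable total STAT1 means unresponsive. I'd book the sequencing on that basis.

The cells meet trypsin before they meet interferon, and trypsin can clip surface receptors while it releases cells from plastic. Could a wild-type line therefore look like a knockout? That would be a concern shortly after plating, but these cells have overnight to replace their receptors, and the rule asks only for a clear band, which does not require a maximal response.

What else does the medium supply? Serum factors and the fibroblasts' own secretions can produce some STAT1 phosphorylation, and handling the dishes may add a little signaling. The carrier lane shares all of this, along with any stabilizing protein in the interferon diluent. Trace endotoxin in the IFNβ would not be shared, but its main route to phospho-Y701 is through newly made type I interferon, which takes time and still needs IFNAR1. It is unlikely to make a knockout look responsive within an hour.

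IFNβ itself also induces the inhibitors that shut its pathway down and, later, more STAT1. At one hour, phosphorylation should still be readily visible, while total protein will have changed little. Knockouts may start with less STAT1 because they lack tonic interferon signaling, but the rule already requires detectable STAT1 before a blank lane counts, and actin will distinguish low expression from poor loading.

Could lysis or blotting erase a real response? Breaking the cells releases phosphatases, which the inhibitors cover. A failed transfer would show in the total STAT1 and actin signals, and a failed phospho-antibody or inactive cytokine would blank the wild-type lines too. With known genotypes alongside one another, that could hardly be mistaken for biology.

Finally, expansion can push primary fibroblasts toward senescence, but passage three is early and is matched across littermate lines. Any resulting variation should affect band strength much more than its presence, and three separate days will expose an erratic call.

Use the blot and the rule as written, and book the sequencing on the result.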